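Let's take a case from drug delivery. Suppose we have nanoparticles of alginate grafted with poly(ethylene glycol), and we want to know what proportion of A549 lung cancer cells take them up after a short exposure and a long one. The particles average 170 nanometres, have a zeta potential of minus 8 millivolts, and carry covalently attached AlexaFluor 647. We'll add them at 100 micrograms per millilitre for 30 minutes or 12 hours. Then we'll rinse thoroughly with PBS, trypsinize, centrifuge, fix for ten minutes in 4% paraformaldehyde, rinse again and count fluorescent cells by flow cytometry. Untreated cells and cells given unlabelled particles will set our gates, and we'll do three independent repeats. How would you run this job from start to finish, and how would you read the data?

I picture a cell meeting these particles: some touch its membrane, and within minutes some enter endosomes. Could those left outside make it falsely positive? They would have to survive rinsing, trypsin and centrifugation. PEG-coated, slightly negative particles adhere weakly, and trypsin strips many protein attachments, so I expect a small contribution, mattering most at 30 minutes.

During harvest, the cell could recycle some cargo, but a few warm minutes should not empty it. The dye is covalently attached and tolerates both endosomal acidity and fixation.

I would therefore run the plan as described, staggering additions so that both exposures finish together at similar confluence. I would rinse with cold PBS, trypsinize briefly, keep the cells cold until fixation, and count at least 10,000 intact single cells. I would set the gate so that about 1% of controls are positive, checking that unlabelled particles do not shift it. A 30-minute exposure at 4 °C would gauge surface binding cheaply.

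I would read the percentage positive as the proportion with detectable uptake, expecting it to be higher at 12 hours unless already near saturation. Reporting median fluorescence alongside it would reveal continued accumulation.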